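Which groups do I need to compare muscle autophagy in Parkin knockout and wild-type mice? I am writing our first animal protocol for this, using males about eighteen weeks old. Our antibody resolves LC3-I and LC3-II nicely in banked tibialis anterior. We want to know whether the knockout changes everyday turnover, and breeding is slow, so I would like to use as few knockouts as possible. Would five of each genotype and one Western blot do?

That would measure the size of the LC3-II pool without telling you how quickly it turns over. You need each genotype with and without colchicine, which restricts autophagosome clearance.

Spend a few wild types before any knockouts. Keep them on chow, administer vehicle or 0.4 mg/kg colchicine intraperitoneally, repeat after 24 hours, and take the muscle 24 hours later. Most often the drug raises LC3-II, allowing genotypes to be compared without fasting. Reports are mixed, though, and the cause is unknown, so verify the rise yourself. Without it, two different genotypes can look identical. The same pilot supplies the variance for a power calculation, and five per group is adequate only for a big effect.

With a convincing rise, your question needs just four fed groups, covering both genotypes and both injections.

Without one, resist trying 0.6 mg/kg, which can be a lethal dose. Add four corresponding groups that fast during treatment, as you also would to study induced flux. Fasting drives autophagosome formation against the block. Your committee must explicitly approve it, because mice can lose about a fifth of their weight in 48 hours and reach humane endpoints. Keep water freely available, monitor a pilot carefully, and use the minimum duration at which colchicine gives accumulation. Frail animals may not tolerate the combination.

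For the readout, put the genotypes side by side, load generously (100 µg per lane is reasonable), and normalize to a loading control. Calculate this for every genotype and diet:

Flux = mean LC3-II with colchicine − mean LC3-II with vehicle.

The comparison you want is the genotype-by-colchicine interaction within a diet. Follow up a difference by counting autophagic vesicles in electron micrographs and assaying LC3 mRNA. Do not depend solely on p62, which can go up in fasted muscle.

If fed controls never respond, describe everyday turnover as unresolved, whatever the fasted groups show. You can pursue it in cultured myotubes with 200 nM bafilomycin A1 for 3.5 hours.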